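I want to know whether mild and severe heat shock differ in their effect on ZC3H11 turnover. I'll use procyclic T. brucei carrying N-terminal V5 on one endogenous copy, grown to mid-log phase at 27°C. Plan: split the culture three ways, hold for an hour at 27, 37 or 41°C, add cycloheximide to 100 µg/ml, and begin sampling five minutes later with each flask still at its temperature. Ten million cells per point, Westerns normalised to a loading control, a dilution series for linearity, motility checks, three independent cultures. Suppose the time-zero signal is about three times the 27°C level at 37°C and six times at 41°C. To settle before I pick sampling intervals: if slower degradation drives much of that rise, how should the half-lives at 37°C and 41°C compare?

A cycloheximide chase, familiar from yeast and mammalian cells, relies on drug-sensitive ribosomes and cells that remain intact during sampling. Procyclic trypanosomes have sensitive cytosolic ribosomes, and 100 µg/ml should stop synthesis within minutes. Their tolerance of 41°C is more limited. An hour is survivable, but several more without protein synthesis could make failing cells mimic stabilisation. A short chase with the planned motility checks keeps that risk modest.

The V5 tag could alter an amino-terminal degradation signal and shift the absolute half-lives. However, the same small tag is present in every flask, and the tagged protein still responds strongly to heat. Reversing the ranking would require a substantial tag effect that differs between 37 and 41°C, which nothing here suggests.

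Abundance is proportional to half-life only at steady state with equal synthesis, and the more stable protein will be further from steady state after an hour. As a rough illustration with constant synthesis, a five-minute half-life at 27°C would need to become about 15 minutes to give a threefold rise, and about 50 minutes to give a sixfold rise. If the starting half-life exceeds about eight minutes, even complete stabilisation cannot give sixfold, so increased synthesis must contribute. This affects the size of the gap, but reversing its direction would require synthesis to account for the whole additional rise at 41°C.

On the stated supposition, the half-life should be longer at 41°C than at 37°C, with both longer than at 27°C. A difference of roughly twofold or more is reasonable if synthesis is similar at the two warmer temperatures, and it would be smaller if synthesis is higher at 41°C. Sampling at 0, 5, 10, 20, 40 and 60 minutes should cover the range. If little protein disappears at 41°C, report a lower bound on its half-life.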